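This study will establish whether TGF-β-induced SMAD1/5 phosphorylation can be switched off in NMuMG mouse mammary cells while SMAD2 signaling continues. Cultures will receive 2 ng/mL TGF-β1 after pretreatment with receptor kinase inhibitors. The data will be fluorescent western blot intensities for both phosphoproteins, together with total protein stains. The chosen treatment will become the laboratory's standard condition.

**Primary condition.** We will evaluate 1 µM LDN-193189 together with SB-431542 at 0.125 or 0.25 µM. LDN-193189 by itself should block BMP4 signaling fully but TGF-β-induced phospho-SMAD1/5 incompletely, perhaps because drug-bound ACVR1 still delivers substrate to TGFBR1. Mild TGFBR1 inhibition should eliminate what persists before appreciably affecting SMAD2.

**Controls.** Each run will include untreated cells, BMP4 with and without LDN-193189, and TGF-β with vehicle, each single inhibitor, or 10 µM SB-431542. A preliminary time course will locate the peak for harvesting, expected at roughly 60 minutes.

**Calculation.** After normalization to total protein, the fraction remaining will be (inhibited − unstimulated) / (TGF-β alone − unstimulated). We will assume no value for LDN-193189 alone, because existing evidence is qualitative. A surviving band will not be taken to mean that ACVR1 is dispensable.

**Decision.** We will adopt the lowest combined dose that returns phospho-SMAD1/5 to baseline with phospho-SMAD2 largely intact. ID1 and ID3 induction must decline steeply. Any loss of JUNB induction will prompt a reduction in SB-431542.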